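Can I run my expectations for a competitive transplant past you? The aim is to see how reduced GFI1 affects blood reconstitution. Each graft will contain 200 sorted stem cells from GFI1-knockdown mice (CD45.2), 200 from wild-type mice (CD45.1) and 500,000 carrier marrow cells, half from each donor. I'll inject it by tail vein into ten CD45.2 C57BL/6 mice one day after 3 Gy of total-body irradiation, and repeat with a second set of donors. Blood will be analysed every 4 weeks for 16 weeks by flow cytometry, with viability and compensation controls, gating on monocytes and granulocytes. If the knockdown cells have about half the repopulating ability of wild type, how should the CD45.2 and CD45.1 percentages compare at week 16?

Your graft alone would give about 33% CD45.2 and 67% CD45.1, since the carrier is split evenly and roughly preserves that ratio. However, CD45.2 also marks the recipients, and 3 Gy is sublethal. Out of thousands of host stem cells, roughly hundreds or more could survive to compete with your 400 sorted cells and the few dozen in the carrier. Myeloid gating removes long-lived host lymphocytes, but surviving stem cells keep making monocytes and granulocytes.

This error does not cancel, because every host cell counts as knockdown. If the host supplies a fraction h of myeloid cells, CD45.2 becomes h + (1 − h)/3. Just 25% host contribution erases the deficit, 50% gives 67:33, and 80% gives 87:13. After 3 Gy, a host share of roughly half or more is plausible.

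I would therefore expect CD45.2 to match or, more likely, exceed CD45.1 at week 16, making the knockdown look normal or superior. The exact split depends on engraftment. Use CD45.1/CD45.2 heterozygous recipients so that you can gate out double-positive host cells, ideally with myeloablative irradiation of roughly 9 to 11 Gy in split doses. You should then see about 1:2 among donor-derived cells.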